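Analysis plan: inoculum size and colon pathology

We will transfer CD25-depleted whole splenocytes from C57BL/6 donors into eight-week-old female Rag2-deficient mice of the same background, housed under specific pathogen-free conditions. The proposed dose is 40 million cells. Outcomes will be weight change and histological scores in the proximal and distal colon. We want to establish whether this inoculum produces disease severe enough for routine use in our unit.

The default dose will be changed to 20 million cells intravenously, which causes severe colitis. Giving 40 million prevents disease, although the cell percentages are the same. It supplies about 6 million conventional CD4 cells, a pool large enough to be protective when accompanied by both B cells and residual CD25−Foxp3+ cells.

Any increase over the default must first pass a pilot:

1. Divide one preparation between matched recipients, giving either 20 million cells or the candidate dose.
2. Monitor closely under predefined humane endpoints, because the default dose kills most mice in four to five weeks.
3. Score coded colon sections on day 28, including those from animals euthanized earlier. Weight will be secondary, as gains can conceal severe disease.

Lower scores at the larger dose will demonstrate a reversal without identifying its mechanism, and we will retain 20 million. If neither group is diseased, we will review depletion and microbiota and try fewer cells. We will adopt a larger dose only if it gives definite colitis of at least equal severity. Otherwise, we will remove B cells before adding T cells.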